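Does a brighter gut organoid pump out less dye? Not necessarily, because the dye calcein glows only after cellular enzymes activate it. Microbial colonisation may boost those enzymes, brightening organoids even though the tissue makes more pump. An intervention can thus move a measurement by changing how the signal is made.

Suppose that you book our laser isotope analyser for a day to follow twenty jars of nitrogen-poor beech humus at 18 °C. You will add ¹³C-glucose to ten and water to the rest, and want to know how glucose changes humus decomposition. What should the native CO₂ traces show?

Respiration converts decomposition into something we can detect, much as those enzymes make dye visible. Glucose could redirect it, with microbes living on sugar while stripping nitrogen from humus. Your amended traces might then run low and suggest a slowdown that never happened.

We only suspect this for beech, but in spruce soil native respiration can decline while gross nitrogen mineralisation increases severalfold. Please book ¹⁵N pool dilution alongside your run. Spike matching amended and control jars with ¹⁵NH₄Cl at 3 mg N per kg, and bring us 1 M KCl extracts taken at 0, 4 and 24 hours. We will measure ammonium amount and enrichment. Read both fluxes together, and describe opposite responses as decoupling.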